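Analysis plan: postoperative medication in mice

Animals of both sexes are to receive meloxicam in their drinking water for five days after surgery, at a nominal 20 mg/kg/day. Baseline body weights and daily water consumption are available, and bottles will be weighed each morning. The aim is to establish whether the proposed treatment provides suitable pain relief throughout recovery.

Bottle weights establish only daily totals, and mice drink chiefly after dark. We will estimate daytime carryover as 0.5^(hours ÷ half-life). Meloxicam's 2.3-hour half-life leaves about 3% after twelve hours, so expect late-day levels below the estimated therapeutic range, although lost pain relief is unproven. This course can also cause gut injury and serious illness, especially in females.

We will therefore agree on another drug or route with our veterinarian, considering carprofen first. In both sexes, we will check plasma at lights-on and lights-off, gut histology and pain relief.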